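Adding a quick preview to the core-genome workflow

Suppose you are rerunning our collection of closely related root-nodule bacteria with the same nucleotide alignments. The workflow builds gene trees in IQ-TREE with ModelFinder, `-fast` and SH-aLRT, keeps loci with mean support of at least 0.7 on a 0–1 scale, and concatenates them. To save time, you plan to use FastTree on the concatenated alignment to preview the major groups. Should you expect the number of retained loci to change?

Expect no change from adding the preview. Retention can rise sharply when FastTree replaces IQ-TREE for the gene trees being filtered, because its supports can average much higher on nucleotide data from close relatives. In this workflow, FastTree starts only after the loci have been chosen.

1. Build the gene trees with the usual IQ-TREE settings. The supports then still come from the program for which the cutoff was set.
2. Divide each tree's mean internal support by 100 and apply 0.7 as before. No FastTree value enters this calculation, so there is nothing to recalibrate or compare between programs.
3. Record the fraction kept, with the program and cutoff. This routine entry shows how selective the filter is.
4. Concatenate the accepted loci and give that alignment to FastTree. It is a reasonable choice for a quick look at major groups, and its output cannot alter the earlier selection.
5. Label the preview as a FastTree tree so that readers know where its supports came from, and proceed with the locus set unchanged.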